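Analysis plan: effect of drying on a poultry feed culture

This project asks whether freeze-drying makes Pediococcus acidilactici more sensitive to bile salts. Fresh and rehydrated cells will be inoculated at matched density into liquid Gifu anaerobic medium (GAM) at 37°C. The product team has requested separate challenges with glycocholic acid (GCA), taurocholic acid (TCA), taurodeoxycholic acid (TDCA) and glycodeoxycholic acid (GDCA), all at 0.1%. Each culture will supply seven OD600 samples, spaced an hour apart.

We will depart from the request by supplying GDCA at 0.05%. At 0.1%, progressive solidification of the GAM could end sampling before the sixth hour. GCA, TCA and TDCA will be supplied as requested, since TDCA remains measurable at 0.1% despite having deoxycholate in common with GDCA.

The basis for this choice is narrow and may not extend to pediococci. We will therefore first confirm hourly, for six hours, that every medium flows when tilted and pipetted, both uninoculated and with each cell preparation. Any failing concentration will be lowered for both preparations and rechecked.

The outcome at each hour will be 100 × challenged OD600 / bile-free OD600, using blank-corrected values and each preparation's own control. Fresh and dried cells will be compared within each salt. We will not rank salts tested at different doses.

Measurements from thickening cultures will be recorded as invalid, without adjustment, because their bias cannot be estimated. Results will be reported as relative turbidity, and any claim of cell death will require colony counts.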